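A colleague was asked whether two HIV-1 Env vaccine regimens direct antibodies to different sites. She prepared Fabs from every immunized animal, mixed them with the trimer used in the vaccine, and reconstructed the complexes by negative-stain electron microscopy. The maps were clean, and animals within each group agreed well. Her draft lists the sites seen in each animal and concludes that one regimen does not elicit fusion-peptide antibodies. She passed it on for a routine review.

Most people would start with the vaccine trimer, as she did, because every elicited Env antibody ought to recognize it. However, an antibody can bind a protein and still fail to appear in the reconstructions. Her positives stand, but her conclusion rests on a negative from one probe. Agreement among animals does not rescue it, since all the maps could share a blind spot.

The essential revision is to map every animal on a related heterologous trimer as well. This can reveal additional responses, especially at conserved gp41 sites. Losing strain-specific binders may uncover subdominant ones, or the second trimer may disassemble less, although both ideas remain untested.

She should first select a stable, native-like trimer that none of the animals received, preferably one that conserves the fusion peptide and binds the sera in ELISA. Roughly 85% amino acid similarity is a reasonable starting point, with no established optimum. If the sera do not cross-react, the extra probe will add little.

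Next, she should make separate complexes with each trimer, using 15 µg protein and 0.5–1 mg Fab overnight, followed by size exclusion. Both groups need the same probes, the same handling and comparable particle numbers.

She should then tabulate sites and disassembly by animal and probe, taking the union as each animal's minimum repertoire. The vaccine trimer stays in because apex and other gp120 responses may appear only there. The regimens should be compared on each probe and on the union. If the fusion-peptide difference vanishes, it may have been one of dominance or visibility.

Any serum that neutralizes another strain should also be mapped on that strain's trimer, with assignments tested using mutant pseudoviruses.

Support for this approach is still limited, so she should repeat the matched complexes to gauge sampling variation and check the key negative by competition or epitope-mutant binding. New sites would justify considering another probe. Whatever remains unseen should be described as "not detected with these probes."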